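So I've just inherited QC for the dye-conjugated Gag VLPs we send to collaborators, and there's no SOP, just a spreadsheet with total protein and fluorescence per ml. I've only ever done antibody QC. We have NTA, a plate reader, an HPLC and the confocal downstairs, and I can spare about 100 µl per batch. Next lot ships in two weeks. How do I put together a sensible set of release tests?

Borrow your antibody framework, adding particle count and a check that the dye is on the VLPs, and compare each lot with a known good one:

- Measure size and concentration by NTA (10 µl).
- By confocal, check for aggregates and score the fraction of Gag spots carrying dye, and vice versa, using tagged Gag or anti-Gag after permeabilising (5 µl). With amine coupling, co-purified vesicles can hold most of the dye while every bulk test passes.
- Check free dye by SEC-HPLC, ideally with fluorescence detection and a wide-pore column (25 µl).
- Confirm Gag by ELISA or western (10 µl).
- Keep protein and fluorescence, expressed per particle (20 µl).

Freeze the remainder as a retain. Provisionally, require size within 15% of the reference, fluorescence per particle within 30% and free dye below 5%, then revise after five to ten lots.

Rehearse on old material this week, fixing the NTA settings, and write that up as your SOP. If the dye is mostly on Gag-negative spots, tell collaborators before shipping. Ask whether they need endotoxin, sterility or binding results too.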